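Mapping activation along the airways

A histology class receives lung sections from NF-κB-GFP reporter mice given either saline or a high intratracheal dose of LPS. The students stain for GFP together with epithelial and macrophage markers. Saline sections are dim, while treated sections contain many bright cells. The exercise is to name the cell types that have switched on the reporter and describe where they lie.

Score the sections directly. Set a threshold from the saline lungs, hold imaging settings constant, and record the GFP-positive fraction of each cell type by region and mouse.

Staining can mislead after a mild sterile stimulus, such as clean carbon particles, when an inflamed lung may show no GFP anywhere. Responders must then be identified by qPCR of target genes in purified populations. These mice, however, received a strong activator, and their signal is plainly within the range of the stain. Colocalisation with the markers answers the question without any cell isolation.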